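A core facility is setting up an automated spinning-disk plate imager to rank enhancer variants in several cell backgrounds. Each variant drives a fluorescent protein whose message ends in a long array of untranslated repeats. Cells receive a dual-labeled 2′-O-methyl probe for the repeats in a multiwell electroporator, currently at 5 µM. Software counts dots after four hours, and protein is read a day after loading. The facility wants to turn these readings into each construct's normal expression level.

Consider how a dot comes to be counted. An undisturbed cell holds N transcripts. Loading probe at concentration c multiplies that number by g(c), and the imager detects a fraction d(c). Apart from false spots, the live count is

B = N × g(c) × d(c).

Adding plenty of probe seems sensible because it improves d. But d levels off, often by 0.4-0.8 µM, whereas g can climb above one at a few times that dose, with protein rising too. This can happen even though the probe neither triggers RNase H nor blocks ribosomes. Stabilization of the message is the suspected explanation.

FISH in those same cells, with efficiency f, gives F = N × g(c) × f. Hence B/F = d(c)/f, and g has vanished. Excellent agreement is thus compatible with inflated expression, and two calibrations follow.

To find d, load a series spanning 0.05-5 µM, fix after five hours, and stain the coding region by single-molecule FISH. Identify three-dimensional spots separately per channel and match them. Matched/FISH estimates detection, while matched/beacon shows how many probe spots are corroborated. Compare with two-color FISH of that transcript, which itself leaves roughly a quarter unmatched.

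To find g, divide the quantitative RT-PCR level in loaded cells by that in cells electroporated without probe. Form the equivalent protein ratio by flow cytometry. Do both at four and 24 hours.

Now choose the smallest c for which d has leveled off and both ratios remain at one. Repeat for every cell background, since g can stay flat in one and rise in another. Evidence for the quoted doses is narrow, so these calibrations take precedence.

Because d falls by the next day, count between 30 minutes and five hours. For whole-cell brightness, remove autofluorescence and compute reporter − (reference × R), with R being free probe's reporter-to-reference ratio at identical settings. Verify this approximate measure against dot counts.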